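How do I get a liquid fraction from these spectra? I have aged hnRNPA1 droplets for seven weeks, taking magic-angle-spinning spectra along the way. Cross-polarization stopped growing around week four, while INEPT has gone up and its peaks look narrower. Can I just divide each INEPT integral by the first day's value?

Best answer: That quick ratio would count faster motion as extra liquid. Your remaining mobile protein probably tumbles faster now, giving larger, narrower peaks while the solid persists. Give each signal its own curve, as solid may exist within hours and INEPT can keep increasing after cross-polarization stalls. For relative mobile amounts, calculate area × exp(tH/T2H + tC/T2C) from the total proton and carbon transfer delays and each age's transverse relaxation times. Experience elsewhere is mixed, so test this explanation by measuring those times in fresh and old samples.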